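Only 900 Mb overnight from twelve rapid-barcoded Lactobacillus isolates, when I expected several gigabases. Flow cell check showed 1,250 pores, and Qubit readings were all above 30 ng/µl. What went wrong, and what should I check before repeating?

My best bet is that too little adapted library reached the pores, most likely because of carryover from the extraction. Your flow cell was healthy, but Qubit says nothing about purity, and Lactobacillus preps can carry polysaccharide and lysis reagents that inhibit the transposase.

Open the MinKNOW report first and look at pore activity, read lengths and yield per barcode.

- If pores were mostly available but idle, the library was weak. Measure the extracts on a NanoDrop, looking for A260/280 near 1.8 and A260/230 around 2.0 to 2.2, and bead-clean any that are poor or viscous. If they are clean, suspect loss during the pooled cleanup or tired rapid adapter.
- If pores started busy but became unavailable within hours, contaminants were probably blocking them. Clean the DNA as above. A nuclease wash and reload often recovers blocked pores.
- If occupancy was good but read N50 was only 1 to 2 kb, the DNA was probably sheared. Check it on a gel, and replace hard bead beating with lysozyme and mutanolysin, followed by proteinase K.
- If the pore count fell sharply at loading, suspect air introduced during priming. That damage is permanent, so draw back 20 to 30 µl from the priming port first next time.

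For the repeat, use 200 ng per isolate in 10 µl with the V14 kit, avoid overdrying the beads, and Qubit the eluted pool before adding freshly diluted adapter. You should recover several hundred nanograms at least. Include BSA in the priming mix and check occupancy after thirty minutes, aiming for about 70% or more. If clean DNA still performs poorly, run control lambda DNA to test the kit, or re-extract from washed, younger cultures.

If the DNA is in Qiagen EZ1 elution buffer, more than about 2 µl per reaction may inhibit barcoding. That limit is uncertain, especially with V14, so try 2 µl topped up with water beside a bead-cleaned aliquot under separate barcodes.

Assemble what you have before repeating everything. For genomes of 2 to 3 Mb, 900 Mb averages 25 to 38× across twelve isolates, so some may be finished and the others may only need topping up.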